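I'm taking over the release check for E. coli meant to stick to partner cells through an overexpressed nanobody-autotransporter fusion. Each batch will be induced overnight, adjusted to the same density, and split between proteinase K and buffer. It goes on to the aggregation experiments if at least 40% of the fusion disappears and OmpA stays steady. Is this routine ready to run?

The pass mark treats whatever is missing after processing as evidence about the original cells. Yet processing makes absences of its own, especially among poorly secured components. Antibody mapping by electron microscopy can miss real binding sites, possibly because weakly attached fragments leave during purification while tight binders remain.

For me, the lasting signal is OmpA and the easily lost one is periplasmic fusion, should expression open the envelope to protease. Damaged batches could pass, and I'd blame their failure to aggregate on the partner cells.

So it isn't ready. A difficult fusion can leave OmpA about 90% intact, perhaps because OmpA is anchored, while soluble periplasmic SurA drops by close to half. That background alone could clear our threshold. I'll measure SurA and fusion in each batch's treated and mock portions, and require fusion loss to exceed SurA loss by more than replicate variation. Before release, I'll confirm with immunofluorescence on unpermeabilized cells, including displayed and periplasmic controls.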